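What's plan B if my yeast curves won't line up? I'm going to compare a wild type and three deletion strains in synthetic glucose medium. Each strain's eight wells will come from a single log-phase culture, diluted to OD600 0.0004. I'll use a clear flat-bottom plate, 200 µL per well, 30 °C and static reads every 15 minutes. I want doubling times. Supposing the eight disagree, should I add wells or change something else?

Best answer: People will tell you to standardize your precultures, but all eight wells share one, so differences in culture history can't explain disagreement among them.

Think instead about what the detector sees when very little material is spread over an undisturbed surface. It takes one portion as representative of the whole. That's fine for a smooth film, but things that reproduce where they fall turn a thin scattering into separate dots, and each portion then has its own accidental pattern.

Your wells will each get several hundred yeast, which on paper should match within a few percent. They'll sink and become microcolonies, though, and the OD trace will depend on how those line up with the light path. It should also run low, as light gets through the empty spaces. You could end up assigning a slow doubling time to a healthy strain. Extra wells would average the scatter but leave any optical bias.

Plan B, which I'd make plan A, is to seed enough cells for a continuous lawn. That means about OD600 0.01 in your 200 µL, or 25 times what you propose, measured in an ordinary spectrophotometer. Don't just switch on shaking, because simple agitation can clump yeast. The density isn't a universal threshold, so give 0.003, 0.01 and 0.03 at least four wells each on your own reader. After about a day, look at the plate from below. Wherever you see individual colonies, you need more cells. Use the lowest density at which the floor is evenly carpeted and the curves overlay.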